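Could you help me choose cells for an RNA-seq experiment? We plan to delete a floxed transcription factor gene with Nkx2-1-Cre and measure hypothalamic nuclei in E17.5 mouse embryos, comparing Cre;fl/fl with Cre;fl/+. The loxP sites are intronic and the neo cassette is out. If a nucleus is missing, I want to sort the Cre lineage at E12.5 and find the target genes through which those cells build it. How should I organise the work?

Put Cre-negative fl/fl littermates through the anatomy before you sort anything, and stain all groups for the protein at E12.5. One floxed mouse Lhx5 allele causes null-like brain defects without Cre, despite intronic loxP sites, no cassette and detectable transcript. Your two groups would blame such a defect on the Nkx2-1 lineage, and you could sequence the wrong cells.

If the added embryos match the mutants, and PCR excludes an inherited deleted allele, abandon the lineage claim. If their protein and anatomy are normal and only Cre;fl/fl embryos lose the nucleus, book the sorter.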